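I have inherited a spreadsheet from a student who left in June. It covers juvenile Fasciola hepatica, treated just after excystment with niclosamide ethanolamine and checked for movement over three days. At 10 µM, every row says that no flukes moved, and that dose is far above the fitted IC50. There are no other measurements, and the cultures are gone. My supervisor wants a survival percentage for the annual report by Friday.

I am tempted to type zero, but all the student observed was stillness. This drug can leave juveniles immobile yet alive for days at something like a thousand times its motility IC50, so the high dose proves nothing about death.

I will write, "No flukes moved at 10 µM. The compound inhibits motility, and survival was not determined." Getting a percentage will take fresh cultures, stained after treatment with fluorescein diacetate and propidium iodide beside live and killed controls. I can then divide the green-only flukes by all those examined and multiply by 100.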